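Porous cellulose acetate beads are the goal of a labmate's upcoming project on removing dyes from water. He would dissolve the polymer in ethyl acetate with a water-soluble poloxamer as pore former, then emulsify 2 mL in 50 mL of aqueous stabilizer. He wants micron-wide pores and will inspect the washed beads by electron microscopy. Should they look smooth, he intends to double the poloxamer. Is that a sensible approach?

Most people would add more pore former first, but that leaves his 4% ratio of polymer solution to water unexamined. In 80/20 blends of PLGA polyester and water-soluble PVP in dichloromethane, pores reach micron scale at 2–2.5%, are submicron at 1%, and are small or absent from 3%. Cellulose acetate need not follow suit, but if it does, he would be blaming the wrong variable. He should start at 2% and image batches at 1%, 2%, 2.5% and 3%, with stock, speed and vessels matched. He should follow any trend outward, keep a repeatable peak, and turn to the poloxamer if nothing changes.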